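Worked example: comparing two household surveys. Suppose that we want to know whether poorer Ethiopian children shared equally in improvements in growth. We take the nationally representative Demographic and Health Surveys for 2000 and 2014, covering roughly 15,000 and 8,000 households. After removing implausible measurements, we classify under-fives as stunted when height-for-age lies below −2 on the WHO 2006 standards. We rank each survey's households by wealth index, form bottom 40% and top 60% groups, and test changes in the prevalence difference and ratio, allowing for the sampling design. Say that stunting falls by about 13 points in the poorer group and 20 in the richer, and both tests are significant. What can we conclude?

My first thought is that the 40/60 split might shape the result. Two groups hide gradients within them, so a gain concentrated in the richest fifth would look like a gain for the whole upper 60%. But the cutoff is conventional and applied identically in both years, and it cannot manufacture a difference between the groups it defines. Reversing the broad picture would take a distinctly irregular pattern across wealth, which I have no reason to expect. Quintile estimates would add detail.

Next I ask what the measuring and cleaning do besides their intended jobs. Height boards and recalled birth dates introduce error, which changes the share falling below −2, and removing implausible values may exclude more poor children. A steady bias would largely drop out of the trend. To erase this result, the bias between groups would have to shift by about seven percentage points between surveys. With prevalence near one half, random error moves children across the threshold in both directions, and excluding a few percent should shift estimates by roughly a point or two.

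The wealth label also does something extra, because it ranks households within each year and partly tracks urban residence. The bottom 40% in 2014 need not have the living standards of the bottom 40% in 2000. That limits causal interpretation, but relative position is exactly what the question concerns.

I would conclude that stunting fell substantially in both groups, but poorer children did not share equally in the improvement. The gap between poorer and richer children widened by about seven percentage points, and relative inequality increased too, with both changes supported by tests allowing for the survey design. This describes national change between 2000 and 2014, without establishing which policies or circumstances caused it.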